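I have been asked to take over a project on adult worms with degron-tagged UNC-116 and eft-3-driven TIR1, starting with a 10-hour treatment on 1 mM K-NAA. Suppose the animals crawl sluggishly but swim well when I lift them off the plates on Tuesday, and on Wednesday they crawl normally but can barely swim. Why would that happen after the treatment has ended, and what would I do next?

I would not dismiss it as a mix-up, because this is how these adults behave after that pulse. Crawling recovers while swimming fails. Taking away auxin does not give back the destroyed kinesin-1, which returns slowly, and swimming failure lags protein loss by hours even during continuous exposure. Tuesday was simply too early to see everything.

Why swimming fails is less clear. The motor may stay low for too long, or the pulse may set off lasting damage. Ageing and leaky degradation could contribute, and the line swims slightly worse than wild type even untreated.

I would repeat with blots and both assays at removal, 24 hours and 48 hours, adding age-matched untreated siblings and pulsed TIR1-only worms. Any decline in those controls needs dealing with first. If only pulsed degron worms worsen, I will map onsets across 1–24 hours of continuous auxin in adults. Poor swimming after the protein returns would make me suspect damage. If the protein is still low, I will leave irreversibility open and try a shorter pulse or lower dose.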